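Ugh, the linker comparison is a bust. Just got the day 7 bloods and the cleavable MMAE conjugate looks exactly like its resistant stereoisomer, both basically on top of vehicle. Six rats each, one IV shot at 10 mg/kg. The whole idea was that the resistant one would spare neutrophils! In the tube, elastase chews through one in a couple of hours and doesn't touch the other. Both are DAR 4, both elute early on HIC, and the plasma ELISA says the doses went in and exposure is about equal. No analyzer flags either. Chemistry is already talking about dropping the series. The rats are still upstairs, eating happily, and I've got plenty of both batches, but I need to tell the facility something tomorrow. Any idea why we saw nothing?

My best bet is that one dose wasn't enough to show the effect. Acute marrow toxicity from MMAE conjugates seems mostly to follow hydrophobicity and nonspecific uptake, and both of yours are hydrophilic. Injury from neutrophil protease cleavage appears to build over repeated doses. That split isn't settled, but your cleavable positive control didn't cause neutropenia, so the comparison hasn't tested the idea yet, and I'd ask chemistry to wait.

Rat neutrophils can also dip around days 3 to 5 and rebound by day 7. Less likely, rat elastase may not cut your linker well. If your assay used human enzyme, repeat it with activated rat neutrophils.

Tell the facility you're keeping the animals. With protocol approval, continue both arms at 10 mg/kg, plus vehicle, on days 8, 15 and 22. Bleed now and around day 14, including reticulocytes, since an overshoot would suggest a missed dip. Take small samples before and optionally four days after each dose, within blood volume limits, and finish on day 29 with bloods, sternum histology and femoral marrow counts. Make days 22 and 29 your main comparison, since the arms may only separate then.

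If the cleavable arm stays flat after all four doses, pilot 15 and then 20 mg/kg in a few fresh rats, with standard vedotin at 10 mg/kg as a benchmark, and compare the isomers at a weekly dose that at least halves neutrophils. If both fall together, even at a lower dose, elastase resistance probably isn't enough. Before claiming any sparing, confirm that the resistant isomer still releases MMAE and kills target cells.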